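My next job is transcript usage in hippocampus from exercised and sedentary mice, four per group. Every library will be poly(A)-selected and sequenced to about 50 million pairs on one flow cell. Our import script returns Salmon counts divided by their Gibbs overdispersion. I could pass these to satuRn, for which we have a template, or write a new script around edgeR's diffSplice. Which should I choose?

Unequal depth is what I'd normally fret about, but these libraries will be sequenced alike.

Less obviously, I'm treating two tests as interchangeable behind one preprocessing step. That step was designed to make the data fit a particular distribution. A method built on different assumptions may gain nothing from it, or be harmed, without ever giving an error message.

Division restores roughly negative binomial behaviour, which edgeR wants. By contrast, satuRn works with each isoform's fraction of its gene, and division can make its top ranks less trustworthy. Unequal divisors altering those fractions and totals is probably the reason, but that hasn't been tested. I also know that satuRn's empirical P-values yield little with three to five replicates. The template could leave me reporting that exercise hardly affects isoforms, with some spurious near misses attached.

I'll write the new script. Divided counts are right for edgeR, limma and DEXSeq, and make little difference to DRIMSeq, while the satuRn template needs changing to take raw estimates. With edgeR 4.6 and limma 3.64 or later, I'll build a DGEList with gene identifiers, apply filterByExpr and normLibSizes, and run glmQLFit and diffSplice on the exercise coefficient. This should find much more while controlling false discoveries.

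Because other groups report mixed results, I'll plot biological coefficient of variation against abundance before and after division. Ambiguous transcripts should return to the trend, and the prior degrees of freedom should rise.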